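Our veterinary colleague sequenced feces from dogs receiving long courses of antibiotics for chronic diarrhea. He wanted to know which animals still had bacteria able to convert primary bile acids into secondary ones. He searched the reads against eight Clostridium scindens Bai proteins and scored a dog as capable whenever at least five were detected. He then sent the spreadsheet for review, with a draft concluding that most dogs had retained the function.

The dogs need rescoring. Bacteria without the pathway can probably supply matches to baiA, baiB, baiCD, baiF and baiH, which alone would satisfy his rule. He should let baiE decide and use baiG or baiI as support, remembering that some producers lack them. Trustworthy negatives also require broader references, including Oscillospiraceae, Dorea, Eubacterium sp. c-25 and canine producers. Relaxing identity instead risks counting baiE-like genes outside complete operons. This advice comes from limited human short bowel evidence, so he should check some calls against fecal deoxycholic and lithocholic acids.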